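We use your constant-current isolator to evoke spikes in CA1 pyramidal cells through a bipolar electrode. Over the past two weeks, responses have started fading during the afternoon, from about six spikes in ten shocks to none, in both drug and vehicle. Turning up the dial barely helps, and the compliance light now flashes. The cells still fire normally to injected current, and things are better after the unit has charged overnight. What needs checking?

Check the isolator's battery first. Fading through the day and recovering after an overnight charge strongly suggest that it is losing capacity or isn't charging fully. The compliance light generally means the unit can't supply enough voltage to drive the current you've set, which explains why turning up the dial barely helps.

To confirm this, replace the electrode with a 10 kΩ resistor, deliver 100 µA pulses, and measure across it with an oscilloscope. You should see square 1 V pulses. Then use your usual current and a resistor close to your electrode's impedance, because a weak battery can pass an easy test. Do this after charging and again when responses fade, switching the output off before handling the leads. If the output sags in the afternoon, the fault is in the unit or its power supply. Swapping in a charged spare isolator at that point, without moving the electrode, is an even quicker test.

If the unit fails, check that the charger is the correct one, seats firmly and gives its rated output. If it does, replace the battery with the type specified in the manual, or have us replace it if it isn't user serviceable.

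If the output holds up all day, look for high resistance in the electrode or leads, which can also trigger the light. Check continuity while flexing the cables, clean any salt or corrosion from the connectors, and inspect the tips for bubbles or deposits. Then try a new electrode in ACSF. Rinsing the tips with distilled water daily and keeping pulses around 100 to 200 µs will help it last.

Meanwhile, charge the unit between sessions, but avoid recording with the charger attached unless the manual allows it, as this can add noise and compromise isolation. Exclude trials with the light flashing, since the delivered current is unknown, and review the past two weeks' afternoon data. If a new battery and electrode don't cure it, send us the serial number and resistor readings to arrange service.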